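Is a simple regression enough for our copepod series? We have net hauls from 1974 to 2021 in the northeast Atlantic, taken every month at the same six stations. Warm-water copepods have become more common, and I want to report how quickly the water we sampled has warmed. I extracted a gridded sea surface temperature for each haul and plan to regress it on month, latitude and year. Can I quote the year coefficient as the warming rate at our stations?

Best answer: Yes, your model suits these data.

That coefficient becomes misleading when a survey's routes move over the decades, as can happen with recorders towed by merchant ships. Temperature differences across an ocean province are much larger than a few decades of warming, so a gradual shift east or west can cancel or reverse the trend, even with latitude and month in the model. With such records, you would fit the same model to the sampled cells and to the full regional grid, then compare the slopes.

You visited the same six stations every month. The bias from moving routes is roughly the spatial temperature gradient multiplied by the drift in sampling position, and your drift is zero.

Go ahead and fit temperature = month effect + a × centered latitude + b × year + error, treating month as a factor. Report b in degrees per year as the warming rate at your stations. As usual, calculate its interval allowing for correlation between successive months and neighboring stations.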